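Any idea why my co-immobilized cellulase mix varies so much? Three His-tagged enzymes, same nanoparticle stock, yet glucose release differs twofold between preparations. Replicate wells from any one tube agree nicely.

My bet is the assembly step, since agreeing wells largely clear the assay. His tags bind quickly and rearrange slowly, so small handling differences get locked into each tube. I'd check these in order:

1. Addition order or mixing varies, changing enzyme ratios and clustering. Premix the enzymes, combine rapidly with an equal volume of particles, and fix the incubation, say one hour at 4 °C. Stay below particle capacity so they aren't competing for space.
2. Recovery varies, if you wash the particles. Standardize the washes, avoid hard pellets and resuspend fully before dispensing.
3. Active enzyme input varies. Use single-use aliquots and pipette at least 5 µL. Watch the β-glucosidase especially, since it produces the glucose.

Make three preparations side by side from one premix, each with a matching soluble control, and repeat another day using the same substrate batch. If the scatter disappears, you've fixed it. If only the particle samples vary, run their supernatants on SDS-PAGE: differing bands indicate uneven loading, while matching bands suggest clumping or particle loss. If the soluble controls also move, look at the enzyme stocks or substrate slurry.

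If your mix includes multimers that bridge particles, adding the enzymes to the particles in pathway order, 10 minutes apart with β-glucosidase last, may give more glucose, probably by changing which become neighbors. This doesn't hold everywhere, so compare it with the premix before switching.

It's also worth spiking a poor preparation with each free enzyme in turn to see which is limiting. If variation persists, immobilize them separately and blend by measured activity.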